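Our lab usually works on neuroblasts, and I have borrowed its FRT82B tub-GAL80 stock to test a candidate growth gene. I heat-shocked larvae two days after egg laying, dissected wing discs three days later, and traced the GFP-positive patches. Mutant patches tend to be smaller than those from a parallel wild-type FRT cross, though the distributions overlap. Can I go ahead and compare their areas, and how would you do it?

Yes, you can treat the green patches as mutant clones and compare them directly. The setting in which that reading becomes unsafe is the larval central brain, where neuroblasts often turn tub-GAL80 off heritably and produce fluorescent lineages without becoming homozygous. You dissected wing discs, where this is rare, so the overlap gives you no reason to rebuild the stock or adjust your numbers.

Have a colleague mask the genotypes, and check that you applied the same tracing rule to both sets. Use discs of similar stage and compare the same region, such as the pouch, because growth varies across the disc. Decide beforehand how to handle patches that may have merged.

Take the logarithm of each area, average within each larva, and compare the two crosses with larvae as your replicates. Report the fold difference with a confidence interval. Give the number of clones per disc as well, since slow-growing clones can be eliminated by their neighbors. Keep the large mutant patches in the analysis, as clone size varies considerably even within one genotype.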